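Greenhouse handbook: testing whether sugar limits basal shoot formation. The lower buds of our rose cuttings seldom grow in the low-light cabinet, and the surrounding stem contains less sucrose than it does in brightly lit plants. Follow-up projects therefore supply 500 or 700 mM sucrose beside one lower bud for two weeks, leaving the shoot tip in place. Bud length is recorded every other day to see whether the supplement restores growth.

The usual delivery device is a cotton wick through the stem, but sugar at 300 mM or more can crystallize along it, even under wrapping. The plant then gets an unknown fraction of the dose. Keep the concentration and use this route instead.

1. Support a 1.5 mL tube of solution beside the leaf at the target node, so that sugar enters near the bud.
2. Remove every leaflet except the pair nearest the stem, freeing the central stalk, or rachis.
3. Immerse its freshly cut tip immediately to limit air entry. Direct contact leaves no fibers on which sugar can deposit.
4. Top up regularly, because an exposed tip cannot absorb.
5. On day seven, trim off 0.5 cm and reimmerse at once to renew the absorbing surface. Trim earlier if the tube loses no more weight than an evaporation blank.
6. Feed osmotically matched mannitol the same way to control for wounding and osmotic effects.
7. Give separate plants 50–500 µM benzylaminopurine by wick to confirm that buds can respond in this light.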